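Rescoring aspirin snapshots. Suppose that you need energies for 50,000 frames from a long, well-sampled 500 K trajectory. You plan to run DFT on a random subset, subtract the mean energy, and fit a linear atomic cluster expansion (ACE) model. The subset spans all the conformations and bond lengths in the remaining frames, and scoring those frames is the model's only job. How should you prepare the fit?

1. Identify where predictions will fall. Mean-referenced ACE can predict unphysical energy drops beyond its training range, which is when isolated-atom references are called for. Your frames all lie inside that range.
2. Subtract the mean training energy as planned, because this gives slightly lower errors for interpolation.
3. Fit energies and forces together, and measure errors on held-out frames, since they represent the actual job.
4. Score the remaining snapshots with this model, adding the mean back to recover total energies.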